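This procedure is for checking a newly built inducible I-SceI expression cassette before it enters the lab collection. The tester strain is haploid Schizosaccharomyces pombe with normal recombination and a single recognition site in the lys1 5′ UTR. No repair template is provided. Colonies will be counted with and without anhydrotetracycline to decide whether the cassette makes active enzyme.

1. Confirm the target's position. Survival hides cutting beside gal1, near a dispensable chromosome end, but lys1 is 10 kb from a centromere and breaks there kill most cells. Ordinary plating is suitable.
2. Plate equal cell numbers with and without 9 μM anhydrotetracycline, so that the ratio gives survival.
3. Include no-enzyme and no-site strains to exclude toxicity unrelated to the target.
4. Allow for roughly a quarter surviving, because some cells escape even here.
5. Accept the cassette if counts fall sharply only with both enzyme and site.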